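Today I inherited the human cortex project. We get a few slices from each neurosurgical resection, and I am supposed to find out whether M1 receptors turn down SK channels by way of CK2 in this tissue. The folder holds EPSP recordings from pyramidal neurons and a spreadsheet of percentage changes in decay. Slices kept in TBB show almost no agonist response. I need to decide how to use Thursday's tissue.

Before adding cells, I need to see what those percentages were divided by. CK2 inhibitors can draw out an EPSP with no agonist present, and apamin does not prevent TBB from doing it. If decay was already very slow, the agonist could remove a good share of SK current and barely register in this spreadsheet.

The evidence is from small rodent samples and is inconsistent between groups, so I cannot assume it applies here. I will retrieve the original time constants and reserve one slice for apamin followed by 30 minutes of TBB.

Most tissue should go to measuring SK directly. I will give slices at least an hour in vehicle or 10 μM TBB, then record through gramicidin patches in 1 μM TTX and 10 μM XE-991. A 100 ms pulse from −50 to +10 mV will evoke the tail, which I will measure at baseline, with agonist and with 100 nM apamin.

My endpoint is (I_agonist − I_apamin)/(I_baseline − I_apamin). If CK2 is needed, TBB should shift it toward 1. Later resections can cover TMCB and a PKC inhibitor.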